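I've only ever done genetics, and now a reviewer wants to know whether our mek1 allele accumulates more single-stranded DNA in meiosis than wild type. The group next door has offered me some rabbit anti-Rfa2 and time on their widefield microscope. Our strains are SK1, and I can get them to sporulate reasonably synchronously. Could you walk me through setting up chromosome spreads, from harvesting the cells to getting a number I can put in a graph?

I'd count Rfa2 foci per spread nucleus, as a proxy for single-stranded DNA, in three independent time courses with both strains side by side. Practice on wild type at 4 hours first.

1. Harvest 5 ml at 0, 3, 4, 5 and 6 hours. Ethanol-fix a little extra to score divisions with DAPI.

2. Resuspend in 1 ml of 2% potassium acetate, 1 M sorbitol and 10 mM DTT. Add Zymolyase 100T to about 0.1 mg/ml and incubate at 30°C for 10 to 30 minutes, until most cells in a test drop burst in water. Digestion is the step most worth watching.

3. Spin gently, wash in cold 0.1 M MES (pH 6.4), 1 M sorbitol, 1 mM EDTA and 0.5 mM magnesium chloride, and resuspend in 200 µl.

4. In a fume hood, put 20 µl on a clean slide. Add 40 µl fixative (3% paraformaldehyde, 3.4% sucrose), 80 µl of 1% Lipsol and, after about 30 seconds, 80 µl more fixative. Spread with a glass rod and dry overnight.

5. Rinse in 0.2% Photo-Flo, block in TBS with 1% BSA, and add anti-Rfa2 overnight at 4°C. Use your neighbors' dilution, or test 1:500 and 1:2,000. Wash three times, add fluorescent anti-rabbit at 1:500 for two hours, wash again and mount with DAPI.

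6. Code the slides, select 50 nuclei per sample by DAPI alone, and image at 100x with one nonsaturating exposure.

7. Check for large Rfa2 clumps in DAPI-poor regions, which your allele may or may not produce. They form even without resection, so whole-nucleus intensity can overstate single-stranded DNA. Mask any by size and low DAPI, keep those nuclei, and report the fraction with clumps separately.

8. Count with Fiji's Find Maxima at a fixed prominence, checking 20 nuclei by eye. Plot every nucleus, but run statistics on culture means. Record background-subtracted intensity on chromatin outside clumps too, since longer tracts may give brighter foci.

Include a no-primary slide and ideally a spo11 strain, because replication also produces RPA foci. If clumps appear, add rad50S versions of both strains, which make breaks without resecting them. Their signal should approach baseline after masking.

Loss of Mek1 function allows rapid repair from the sister, which can lower counts, so include a mek1 deletion for comparison. If the reviewer specifically means resection length, or the rad50S signal stays high, use a Southern-based resection assay at HIS4LEU2 or S1-seq, which is more direct.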